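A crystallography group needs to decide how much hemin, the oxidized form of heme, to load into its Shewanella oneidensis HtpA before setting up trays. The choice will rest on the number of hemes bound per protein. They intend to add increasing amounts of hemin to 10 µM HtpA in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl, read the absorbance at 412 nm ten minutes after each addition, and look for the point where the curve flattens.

**1. Why would this curve mislead them?**

Without reductant, HtpA takes more than four hours to show its heme-binding peak near 412 nm. Ten-minute readings would mostly reflect free hemin and could suggest that there is nothing to load. With 5 mM dithiothreitol (DTT), the peak comes sooner and grows larger, although some delay may remain.

**2. How should they choose the reading time?**

They should mix protein and fresh hemin, each at 10 µM, with and without 5 mM fresh DTT, at 20 °C in the dark. They scan 300–600 nm immediately, at 30 minutes, and hourly for six hours. After buffer correction, they subtract equally aged hemin-only and protein-only spectra. They then wait for the clearer signal to level off and confirm that an identically treated nonbinding protein gives no peak.

**3. How do they get the loading ratio?**

They titrate 0–30 µM hemin against 10 µM HtpA with 5 mM DTT, subtracting a hemin-only control at each concentration. Saturation near 10 µM suggests 1:1 binding, while weak binding can require more hemin. They should base the loading on readings that have stopped rising.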